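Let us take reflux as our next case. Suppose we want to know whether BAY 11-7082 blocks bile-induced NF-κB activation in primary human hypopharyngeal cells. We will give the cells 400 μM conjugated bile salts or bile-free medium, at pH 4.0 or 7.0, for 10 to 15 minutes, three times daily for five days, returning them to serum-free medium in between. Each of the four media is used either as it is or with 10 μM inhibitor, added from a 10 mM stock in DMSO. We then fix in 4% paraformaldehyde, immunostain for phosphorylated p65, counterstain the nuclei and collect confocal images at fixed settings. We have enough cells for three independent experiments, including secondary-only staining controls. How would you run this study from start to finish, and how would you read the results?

I usually think of BAY 11-7082 as a single treatment for robust cell lines at neutral pH, so I need to ask whether it transfers. It reacts with thiols, which acid slows, but it is uncharged and its targets sit in buffered cytoplasm, so brief acid pulses shouldn't disable it. Fifteen exposures could injure primary cells, though short contact and washout limit that, and cell counts should expose losses large enough to mimic inhibition. The inhibitor also brings 0.1% DMSO that its comparators lack. That is unlikely to suppress NF-κB appreciably, but I'd add it to the four inhibitor-free media, since matching is effortless.

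I'd seed early-passage cells on chamber slides, prepare all eight media with fresh inhibitor or vehicle, and check the final pH and clarity. After each pulse I'd rinse and restore serum-free medium, tracking viability in parallel wells. At a constant interval after the last pulse, roughly 30 minutes, I'd fix, permeabilize, block, stain and counterstain. I'd set unsaturated imaging on the brightest group, check the secondary-only background, and use nuclear masks to measure phospho-p65, summarizing each experiment separately.

I'd read the result as bile minus bile-free signal at each pH, asking whether the inhibitor shrinks that difference. I expect the strongest nuclear staining with acidic bile and a marked reduction with inhibitor. With viability preserved, that supports blockade of bile-induced activation. An equal drop everywhere would suggest only baseline suppression, and a drop with heavy cell loss would call for a lower dose.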